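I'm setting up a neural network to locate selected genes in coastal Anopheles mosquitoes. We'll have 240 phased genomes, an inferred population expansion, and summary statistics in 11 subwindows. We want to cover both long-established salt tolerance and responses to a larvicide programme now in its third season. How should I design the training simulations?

Your targets span old and very young events, so they are likely to come in more than one form. A test tuned to just one form tends to report the rest as missing or as something else. In food safety, a PCR screen for a Listeria lineage can reject close relatives of the reference strain that simply lack the marker gene.

Your reference would ordinarily be the completed sweep, while the larvicide alleles may be only partway to fixation. Trained on completed sweeps alone, a network can call most partial hard sweeps linked, and very few soft, however well centred they are. They probably resemble the regions beside a fixed allele. You could find the salt genes and miss the larvicide response.

Alongside hard, soft, their linked classes and neutral, therefore, include partial hard, partial soft and a linked class for each. Start with 2,000 simulations apiece under your expansion. Draw partial sweeps' final frequencies from 0.20 to 0.99, and put sweeps centrally, or in a random flanking subwindow for linked classes. Other groups' results disagree, so train a five-class version too. Check on held-out simulations that the extra classes rescue most partial hard sweeps and cost the original five little.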